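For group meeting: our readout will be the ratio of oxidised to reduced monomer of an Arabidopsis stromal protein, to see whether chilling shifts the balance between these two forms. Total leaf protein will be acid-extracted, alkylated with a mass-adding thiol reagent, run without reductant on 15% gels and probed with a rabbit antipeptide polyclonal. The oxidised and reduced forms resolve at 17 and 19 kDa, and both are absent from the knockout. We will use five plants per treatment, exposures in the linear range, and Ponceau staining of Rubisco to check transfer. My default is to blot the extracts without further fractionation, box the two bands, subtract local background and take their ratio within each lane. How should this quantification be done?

Taking the ratio within each lane cancels differences in loading and in the protein's overall abundance, so what matters is anything that affects the two bands unequally. The knockout rules out unrelated cross-reacting bands, and acid extraction followed by alkylation should preserve the redox state in the leaf.

The antibody might recognise the alkylated form less well, particularly if its peptide contains a cysteine, and the two forms might transfer differently. Either effect would multiply the ratio by a roughly constant factor. That would matter for an absolute percentage oxidised, but it cancels in the fold change between chilled and control plants. Chilling might also move some protein into disulphide-linked complexes, but you have defined the readout as the balance between the monomers, which remains measurable.

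That leaves the unfractionated extract. Rubisco's large subunit runs far above your bands, but the small subunit is about 15 kDa and has cysteines of its own, so alkylation could move it towards 17 kDa. Such an abundant neighbour could compete for the membrane and weaken one band, which neither the knockout nor a linear exposure would reveal. Constant masking would again cancel, so it would have to differ between treatments. Rubisco turns over slowly, making that unlikely after brief chilling at similar loads, though longer acclimation could change its abundance. Your Ponceau stain will already show both its position and its amount. Fractionating in advance would add handling and possible selective losses without a demonstrated benefit.

I would therefore keep your default. Blot the unfractionated extracts with both treatments on each gel, use equal, non-overlapping boxes, and subtract local background consistently. Compare the log of the oxidised-to-reduced ratio between treatments, with the five plants per group as replicates, and report the fold change with its confidence interval. As the one precaution, look at the 17–19 kDa region of the Ponceau, and only if a heavy band overlaps yours, dilute an extract from each treatment to confirm that the ratios hold.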